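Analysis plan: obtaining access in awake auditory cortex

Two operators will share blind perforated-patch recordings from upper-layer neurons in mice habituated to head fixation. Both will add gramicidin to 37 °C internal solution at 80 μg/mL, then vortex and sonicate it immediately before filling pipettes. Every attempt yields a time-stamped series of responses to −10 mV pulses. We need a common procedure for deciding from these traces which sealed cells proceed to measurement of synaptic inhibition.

The outcome of a seal made with this solution is generally evident within 10 minutes. In a successful patch, series resistance drops from around a gigaohm to several tens of megaohms over that interval. One that remains above 100 MΩ is not expected to become usable, so the half hour to an hour familiar from slice work would only take 20–50 minutes away from other cells.

Both operators will define time zero as gigaseal formation and evaluate a pulse every 45 seconds. Resistance in MΩ equals 10 divided by peak current in nA, and the values from the raw peak and from an exponential extrapolated to pulse onset will be averaged. Cells that level off below 100 MΩ will proceed. Cells above it at 10 minutes will be logged as failures and the pipette exchanged, regardless of gradual improvement.

Support for this timing is largely anecdotal, so we will review the initial curves, failures included. Frequent failure will prompt a new batch of solution. Successes concentrated near the limit will prompt a few longer holds, and the limit will move only if those prove usable.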